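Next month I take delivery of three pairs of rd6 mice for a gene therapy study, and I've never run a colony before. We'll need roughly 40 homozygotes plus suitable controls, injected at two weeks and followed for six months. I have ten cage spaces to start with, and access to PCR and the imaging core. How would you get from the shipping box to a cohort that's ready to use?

I'd expand for one generation, then produce the cohort in three or four batches. Allow four to five months to finish injecting, and ask for more space now, because 40 mutants plus controls and breeders will need about 15 to 20 cages.

Check whether the pairs are homozygous, and arrange any quarantine. On arrival, give them nesting material and a quiet week on a low shelf. Before breeding, confirm the Mfrp mutation by sequencing a PCR product, since the four-base deletion is hard to see on agarose, and screen all six for rd1, rd8 and Pde6b rd10. The rd1 assay misses rd10, so sequence exon 13 for c.1678C>T. How often rd6 stock carries it is unknown, but homozygous pups lose their outer nuclear layer by about six weeks, which would mask any rescue. Breed only from mice clear of all three, replacing any carriers. Get baseline fundus images and OCT, expecting white spots from about two months.

Rd6 homozygotes are fertile, so breeding them together makes every pup usable. Gestation is about 19 days, with roughly six pups per litter. Wean at three weeks and check the first litters by OCT at four and six weeks, since severe thinning or detachment in a subset suggests a second mutation. Set up five or six new pairs at seven to eight weeks, avoiding sibling matings where you can. Aim for 50 to 55 pups, or nine to ten litters, to cover failed injections. If you receive heterozygotes, a quarter of their pups will be homozygous, so allow an extra generation.

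Your key control is vehicle-injected rd6, either the fellow eye or randomised littermates if vector spread or immune effects matter. Keep a few uninjected, and add eight to ten age-matched wild-types of the same background, normally C57BL/6J, bred in your room. Heterozygote crosses give better-matched littermates but take far more space.

Use spare first-generation pups to practise injections with dye, under your approved protocol. Check for births daily so that day 14 is accurate, mark pups individually, and balance treatments across litters and sexes. Book OCT one to two weeks after injection to exclude damaged eyes by preset criteria, then masked OCT and ERG at one, three and six months. Group males at weaning, since mixing them later causes fights, and keep two breeding pairs as insurance.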